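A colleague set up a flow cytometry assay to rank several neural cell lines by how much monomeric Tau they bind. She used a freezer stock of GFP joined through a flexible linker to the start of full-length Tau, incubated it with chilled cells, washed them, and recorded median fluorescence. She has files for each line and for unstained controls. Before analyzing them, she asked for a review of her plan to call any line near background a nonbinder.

A cytometer reports the binding of the whole fusion protein, which can differ sharply from that of Tau alone. A bulky N-terminal partner can eliminate Tau's surface binding with the heparin-binding repeats untouched, probably by obstructing a membrane-binding region at that end. Every line could therefore look negative, and the linker is no guarantee against this. The effect is known for APEX2 in one cell line. GFP is about as large, so it needs checking.

She should hold off on ranking and prepare Tau with C-terminal GFP, along with free GFP. On one convenient line, she should titrate both fusions and free GFP at equal molarities spanning 200 nM, for 30 minutes at 4 °C without serum, then wash cold. After correcting for each stock's fluorescence per mole, she should subtract the free GFP signal at each dose.

The survey should use whichever fusion gives a rising curve, most likely the C-terminal one. If neither does, she must test untagged Tau before calling any line a nonbinder.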